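A mouse's eyelid twitches just past a tenth of full closure, and the software records a learned blink. Such randomly timed movements make up more of a poor learner's record, dragging its average latency toward the middle of the search window. Weak learning looks like bad timing, because one score answers to two traits.

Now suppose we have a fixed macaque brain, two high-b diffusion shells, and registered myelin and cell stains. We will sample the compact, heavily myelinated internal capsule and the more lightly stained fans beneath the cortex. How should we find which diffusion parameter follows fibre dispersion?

Once again, our comparison changes two things, so the one we name gets credit for both. Myelin density is our learning strength, and the diffusion signal is our latency. As fibres fan, myelin thins, and either change lowers anisotropy.

What tells them apart is mainly a small shift in the spherical mean, which dispersion cannot produce. Regress on dispersion alone and density supplies that shift. You should expect a confident, mistaken answer: extra-axonal space replacing axons.

So put density and dispersion from both stains into one regression, centred, with an intercept. Fit each shell's mean and anisotropy, and score the candidate parameters against those adjusted slopes. Then plot the measured pattern against the winner's prediction, checking that dispersion leaves the mean flat in both shells.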